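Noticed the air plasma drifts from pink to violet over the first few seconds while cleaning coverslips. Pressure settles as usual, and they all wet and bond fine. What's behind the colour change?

That is almost certainly just the gas mixture settling, and with normal pressure and good bonding, nothing is wrong.

When the plasma strikes, the chamber holds air plus water vapour coming off the walls and coverslips. The discharge splits some of that water, and the resulting hydrogen emits red light that makes the glow pinker. As the moisture is pumped away, the violet emission from nitrogen dominates. Nitrogen also has red bands of its own, and their strength relative to the violet ones shifts as the pressure and power settle, so both effects may contribute.

You may see the pink linger on humid days or after loading freshly rinsed glass. Carry on as you are, and only check for damp samples or a leaking door seal if an unfamiliar colour comes with slower pumping or poorer wetting.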